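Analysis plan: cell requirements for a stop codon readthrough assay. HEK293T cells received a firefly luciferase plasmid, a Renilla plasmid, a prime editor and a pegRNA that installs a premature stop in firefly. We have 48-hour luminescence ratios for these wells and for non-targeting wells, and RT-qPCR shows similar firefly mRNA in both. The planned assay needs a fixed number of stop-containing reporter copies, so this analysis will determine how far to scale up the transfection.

Scale-up will be based on amplicon sequencing, using exact intended edits divided by all aligned reads. Luminescence would probably overestimate this fraction and leave us short, because a targeted nickase can reduce reporter protein without editing, even when mRNA holds steady.

We will repeat both groups alongside Cas9 H840A lacking reverse transcriptase, paired with the same pegRNA, and collect DNA and lysate at 48 hours. Background will be one minus the ratio of nickase to non-targeting normalized signal. Total copies needed will equal the required edited copies divided by the sequenced fraction.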